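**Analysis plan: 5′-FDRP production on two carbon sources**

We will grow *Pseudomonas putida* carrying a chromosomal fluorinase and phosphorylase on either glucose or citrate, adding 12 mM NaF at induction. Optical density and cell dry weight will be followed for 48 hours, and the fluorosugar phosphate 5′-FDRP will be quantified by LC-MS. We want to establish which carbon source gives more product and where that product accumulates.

**Primary outcome.** We will compare whole-culture 5′-FDRP per mg of dry cells. The medium is expected to dominate despite the product's charge, so cell extracts alone could make both conditions appear unproductive.

**Measurements.** Medium (M), wash (W), and pellet (P) will be collected before induction and at 2, 24, and 48 hours. Medium standards will span submicromolar concentrations. Spikes added before processing will establish recoveries.

**Calculation.** Amounts will equal concentration × volume/recovery, per mL of culture. The extracellular share will be M/(M + W + P). Unquantifiable pellets will be assigned the quantification limit, making that share a lower bound.

**Membrane condition.** Normal growth will not count as evidence of integrity, since it can mask cells made permeable by fluoride. At 24 hours, we will measure density-normalized propidium iodide fluorescence in producer and parent strains given NaF, equimolar NaCl, or neither.

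**Interpretation.** A product share resembling that of a cytoplasmic marker will suggest lysis. A much higher share will leave leakage, export, and intracellular breakdown open, and we will claim no exit route.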